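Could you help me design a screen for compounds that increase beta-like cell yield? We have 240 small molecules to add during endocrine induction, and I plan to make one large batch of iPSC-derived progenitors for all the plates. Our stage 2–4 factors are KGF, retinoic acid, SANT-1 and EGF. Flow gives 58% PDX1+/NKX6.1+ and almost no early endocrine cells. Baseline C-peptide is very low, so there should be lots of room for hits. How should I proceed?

Qualify the starting cells before you make that batch. Your recipe has no BMP inhibitor, and the low baseline could reflect progenitors that also run an intestinal program. Neither of your flow results would reveal that, and you could spend the library on cells that barely respond.

First, stain a stage 4 sample jointly for PDX1, NKX6.1 and CDX2, setting gates on definitive endoderm. Work out the percentage of double-positive cells that are CDX2+. Whole-culture CDX2 is misleading, as good preparations can have it in NKX6.1-negative cells.

If the overlap is substantial, pilot 50 ng/mL Noggin for all of stages 2–4, checking that your line keeps its progenitors while losing CDX2. Don't economize with LDN193189 in stage 2 only. It can make the staining look equally good while leaving induction poor.

Next, induce the pilot and your present recipe side by side. Look at NEUROD1 and NKX2.2 around day three, then C-peptide/NKX6.1. This fix has had little testing across lines, so let that endpoint choose the recipe. Then scale up, and use its vehicle-well variability to set your replicate number.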